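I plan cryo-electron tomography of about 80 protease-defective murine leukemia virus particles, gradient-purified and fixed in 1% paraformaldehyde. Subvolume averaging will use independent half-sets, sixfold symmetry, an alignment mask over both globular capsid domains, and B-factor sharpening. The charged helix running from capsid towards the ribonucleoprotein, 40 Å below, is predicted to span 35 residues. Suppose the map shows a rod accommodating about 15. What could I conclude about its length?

An α-helix rises 1.5 Å per residue, so 15 residues make a rod of about 22 Å, while 35 would span about 52 Å, enough to reach the ribonucleoprotein.

Would the far end show if it were there? Averaging retains only density that keeps its position relative to the aligned capsid domains. A helix pivoting by 15° at its base moves roughly 6 Å at residue 15 and 14 Å at residue 35, more than its own width. Modest tilting could therefore erase the tip, and the irregular ribonucleoprotein is unlikely to hold it in register. Fixation traps the different positions, sixfold symmetry blends them, and sharpening cannot restore them. Half-sets would agree because both lose the same density.

A short helix followed by disordered chain could thus look just like a long, mobile one. Focused classification without symmetry might reveal longer rods, although finding none would settle little.

I could conclude that about 15 residues are ordered relative to capsid. That is a lower bound, and a 35-residue helix remains possible.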